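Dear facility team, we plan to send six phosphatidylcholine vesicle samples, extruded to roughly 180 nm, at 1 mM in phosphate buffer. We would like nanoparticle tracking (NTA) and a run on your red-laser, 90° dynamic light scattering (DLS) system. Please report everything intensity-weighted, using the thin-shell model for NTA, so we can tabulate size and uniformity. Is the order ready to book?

Thank you. One item asks us to translate particle counts into another instrument's weighting. Such a translation can shrink a distribution whenever it emphasises central values at the expense of the edges. For vesicles on our optics, the emphasis lies around 225 nm, and this is probably why the translated relative variance comes out some 40% lower than the DLS polydispersity index (PDI). Your table would flatter the samples, and the means would generally be no closer.

We suggest amending the order to "NTA number-weighted, DLS by cumulants". We will fit the tracks by iterative maximum likelihood, from a flat distribution until chi-squared changes by less than 1%. You will receive the NTA mean beside the cumulant diameter, and the unconverted relative variance beside PDI, normally within 0.05 of it. Quote both widths, with their weightings, whenever you describe a sample as uniform.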